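If your collagen stayed liquid after warming, you might decide that the protein had gone off. But if you'd mixed in iodixanol, to match the gel optically to your cells, the collagen could be perfectly good. Iodixanol keeps it from assembling into fibrils, and a fresh mix without the additive should set.

Now take a chemist attaching an alcohol to a reactive sugar through phosphate. She dissolves everything in pyridine, and there's so much of it that it can push the activated phosphorus group off the sugar and bond there itself. Both people have an ingredient that they use by the spoonful and never count as a reactant.

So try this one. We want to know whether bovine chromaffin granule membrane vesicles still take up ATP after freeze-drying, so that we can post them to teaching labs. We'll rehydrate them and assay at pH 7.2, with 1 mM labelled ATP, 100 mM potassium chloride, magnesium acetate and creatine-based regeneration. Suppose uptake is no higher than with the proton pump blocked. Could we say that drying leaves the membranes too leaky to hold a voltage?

Ask what's abundant and unquestioned in that tube. It's the chloride, sitting where the iodixanol and pyridine sat. We can't borrow their mechanisms, but we do know these vesicles: at 1 mM ATP, uptake nearly disappears above 50 mM chloride. Fresh ones would fail too, and we might abandon a workable way of storing them.

Nor would failure tell us about voltage. At 100 mM chloride, about 70% of the potential signal is still there. So measure that with oxonol V, and compare fresh and dried vesicles at 5 mM chloride, with acetate making up the difference. Don't reach for sulfate or phosphate, or regenerate with phosphoenolpyruvate, because they all inhibit. And if you raise ATP, the best chloride concentration rises too, though we don't know why. For 4 to 8 mM ATP, titrate afresh, looking first around 10 to 20 mM.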